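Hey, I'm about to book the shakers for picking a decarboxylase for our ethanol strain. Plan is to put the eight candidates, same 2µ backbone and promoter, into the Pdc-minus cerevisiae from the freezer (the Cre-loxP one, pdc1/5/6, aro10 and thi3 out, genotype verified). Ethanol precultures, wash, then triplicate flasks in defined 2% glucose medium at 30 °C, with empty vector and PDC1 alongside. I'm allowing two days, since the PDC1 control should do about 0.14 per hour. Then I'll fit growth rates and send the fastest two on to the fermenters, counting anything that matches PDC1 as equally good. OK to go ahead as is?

Ranking decarboxylases by growth works only while decarboxylase activity limits growth. The basic selection should be sound, since an unevolved Pdc-minus strain cannot grow on 2% glucose in defined medium. Washing limits ethanol carryover, the empty vector reveals residual growth, and suppressors are unlikely to take over in two days. At 0.14 per hour, that period allows nearly ten doublings, which is ample.

The expected rate itself is more troubling. Ordinary laboratory cerevisiae grows at roughly 0.35 to 0.4 per hour in such medium. Multicopy PDC1 should supply plenty of activity, yet it restores less than half of that. Something else therefore probably sets the ceiling. It could be plasmid burden, disturbed thiamine regulation without Thi3, or a rearrangement between leftover loxP sites, which checking the deletions would not necessarily reveal.

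Whatever the cause, every enzyme good enough to reach that ceiling would grow at about the same rate. A barely adequate candidate and one several times more active could both match PDC1, and the fastest two would be chosen largely by noise or lower expression burden. Their differences could then matter in a production strain carrying much more flux.

A plateau seems more likely than not, so book the shakers, but use the flasks to eliminate weak candidates without counting ties with PDC1 as equally good. Harvest exponential cells from the same flasks, measure pyruvate decarboxylase activity in extracts at a few pyruvate concentrations, and use that to choose the two for the fermenters.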